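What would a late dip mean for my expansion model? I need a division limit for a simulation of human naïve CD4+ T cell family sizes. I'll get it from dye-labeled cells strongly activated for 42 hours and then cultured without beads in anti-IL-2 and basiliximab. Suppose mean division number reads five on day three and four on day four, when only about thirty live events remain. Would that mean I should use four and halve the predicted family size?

Mean division number is estimated from surviving cells, and IL-2 blockade leaves fewer of them. With thirty events, that dip could easily be sampling noise. The calculation weights generation i by C_i = count/2^i, so one undivided cell counts as much as thirty-two cells in generation five. Your model then turns a one-division error into a twofold error in family size.

Get a better late estimate by adding 31.6 U/mL recombinant human IL-2 at replating, together with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Your cells die partly for lack of IL-2 signal, and this combination improves survival without detectably extending division.

Run blockers-only and plain-medium wells alongside, seeding the former generously, and take bead-calibrated counts daily for four days. Relative to blockers alone, expect a larger late ΣC_i and the same mean, Σ(i × C_i)/ΣC_i. If the mean goes up, try reducing the IL-2 first.

If the simulation also needs a death rate under IL-2 deprivation, take that from the blockers-only wells. For the division limit, confirm that the means agree and use the plateau from the supplemented wells.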